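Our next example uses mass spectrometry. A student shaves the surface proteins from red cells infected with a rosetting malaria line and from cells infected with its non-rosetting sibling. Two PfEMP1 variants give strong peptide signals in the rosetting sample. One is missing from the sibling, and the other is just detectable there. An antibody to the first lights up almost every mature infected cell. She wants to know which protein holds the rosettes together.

Selection enriches whole cells, so it enriches everything they display. If these cells carry both variants, a passenger can be exclusive to the line and stain almost everywhere. Such co-display seems rare, and two-color staining can check it. She should test both candidates together, including the one detectable in the sibling. She makes each NTS-DBLα domain, measures its binding to uninfected erythrocytes, and asks whether antibodies against it disrupt rosettes. The adhesin is the variant for which staining, binding and disruption agree.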